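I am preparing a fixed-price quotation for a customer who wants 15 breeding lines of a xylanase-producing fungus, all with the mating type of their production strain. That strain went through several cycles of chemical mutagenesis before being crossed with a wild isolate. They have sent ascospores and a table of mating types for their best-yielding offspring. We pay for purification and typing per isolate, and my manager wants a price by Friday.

The price depends on how many isolates I must process per usable line. Assuming two is risky. Mutagenesis can leave rearrangements and harmful mutations that kill spores, so the viable offspring may be far from 1:1 despite random picking. The customer's table will not settle it, because selecting for yield may have enriched a type that is scarce overall.

I will ask for counts from unselected progeny of this exact cross. If none exist, I will quote first for typing a pilot of 50–100, which gives the wanted fraction, p.

For the main batch, I will cost the smallest n satisfying np − 1.645√(np(1−p)) ≥ 14.5, giving about 95% assurance of 15 lines. If p were 0.25, that would mean 85 isolates, against the 30 I might have guessed. For a fixed price I should use the lower confidence limit, and a limit of 0.20 would mean 107. Dividing by our establishment rate gives the germlings to pick.

This pair may show no skew, but I want counts before committing us.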